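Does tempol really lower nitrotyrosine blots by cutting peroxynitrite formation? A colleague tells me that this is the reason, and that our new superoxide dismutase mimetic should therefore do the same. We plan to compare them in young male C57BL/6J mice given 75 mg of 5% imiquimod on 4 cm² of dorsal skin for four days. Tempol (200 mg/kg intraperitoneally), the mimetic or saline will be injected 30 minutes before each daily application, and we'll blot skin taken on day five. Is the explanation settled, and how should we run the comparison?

It is only a possibility. Less peroxynitrite-driven nitration could explain the decrease, but that has not been shown. A change in the skin's blood content is another untested candidate, since an anti-mouse secondary also detects the animal's own IgG.

What matters most for your comparison is the harvest time. Tempol lowers the signal within 30 minutes, and for unknown reasons it returns to diseased levels by 24 hours, even though daily treatment reduces macrophage influx and discomfort behaviors. On day five, your reference drug could appear to do nothing. I would do this instead.

1. Collect the tempol, mimetic and saline groups about 30 minutes after a dose, along with healthy skin. Match time since cream, stagger the injections to give equal intervals, and snap-freeze without delay.

2. Add separate 24-hour groups for all three treatments to compare persistence. The mimetic may have its own time course.

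3. Prepare homogenates in 50 mM Tris pH 6.8, 10% glycerol and 2% SDS, plus protease and phosphatase inhibitors. Run 50 µg per lane, transfer to PVDF, and block with 5% skimmed milk.

4. Apply mouse anti-3-nitrotyrosine clone 39B6 at 1:500 overnight at 4°C, followed by anti-mouse IgG at 1:2000. Develop by chemiluminescence and express each whole lane relative to GAPDH.

5. Process a duplicate membrane with the primary omitted. If the groups still differ there, move to a non-mouse antibody.

6. Confirm that diseased saline skin reads higher than healthy skin. If it doesn't, sort out the assay or the model first.

7. Keep the timing if tempol reduces the specific signal. If either compound fails to, test other intervals or another assay before calling it inactive.

Write up any decrease as a lower 3-nitrotyrosine blot signal at the stated time after injection, and judge both compounds against saline collected at that same time.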